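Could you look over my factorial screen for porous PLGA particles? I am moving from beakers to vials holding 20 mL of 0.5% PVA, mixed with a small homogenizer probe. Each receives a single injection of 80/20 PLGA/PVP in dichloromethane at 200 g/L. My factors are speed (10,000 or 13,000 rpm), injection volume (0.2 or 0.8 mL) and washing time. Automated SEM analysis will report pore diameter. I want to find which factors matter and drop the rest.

Change the injection levels before you run this. They correspond to oil-to-water ratios of 1% and 4% v/v, which fall on opposite sides of a narrow peak. Expect submicron pores at the low level and little porosity at the high one. Your analysis could declare volume unimportant while missing the micron-scale pores near 2–2.5%.

First, fix speed and washing, and inject 0.3, 0.4, 0.5 and 0.6 mL into separate vials. This covers 1.5–3%, running from about the bath's dichloromethane saturation to where pores fall away. The best ratio should lie somewhat above saturation, so do not use solubility as a ceiling.

Second, evaporate all vials identically overnight, freeze-dry and wash. Check by FTIR that the PVP is gone, and size pores on several particles per vial. The window has little evidence behind it, and your new probe and vessels could shift it.

Third, run the remaining factors at the best volume, probably 0.4–0.5 mL. If you then adopt a different speed or evaporation setup, check the four volumes again.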